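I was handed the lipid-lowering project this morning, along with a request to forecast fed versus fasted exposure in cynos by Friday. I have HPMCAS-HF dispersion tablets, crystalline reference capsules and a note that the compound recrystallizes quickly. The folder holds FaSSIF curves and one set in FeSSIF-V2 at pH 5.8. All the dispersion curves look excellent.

What happens below 5.8, though? Fed cyno intestines supposedly run from 5 to 6, and HF could sit undissolved at the bottom end while my drug crystallizes inside it. I'll adjust the same medium to 5.0, 5.5, 5.8 and 6.0, measure crystalline solubility in each, and load both products at triple that. Five hours at 75 rpm should do, followed by polarized microscopy on whatever remains. If the tablets stall at saturation and grow crystals at 5.0–5.5 while the capsules ignore pH, I'll flag possibly weaker, much slower absorption. Precedent is slim, so I'll request a crossover too.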